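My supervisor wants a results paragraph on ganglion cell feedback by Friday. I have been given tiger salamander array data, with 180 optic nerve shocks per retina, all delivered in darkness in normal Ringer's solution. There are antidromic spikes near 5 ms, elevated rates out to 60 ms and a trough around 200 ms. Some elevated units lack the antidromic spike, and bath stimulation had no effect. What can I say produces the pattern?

I nearly typed "excitation spreads through electrical synapses," but nothing here shows that. Cells made temporarily more excitable by nerve stimulation could also lack antidromic spikes and ignore bath pulses. Friday's paragraph will say that elevated firing requires nerve stimulation and that its mechanism is undetermined.

To go further, I need a verdict on each phase. I will track units firing above 1 Hz from Ringer's into 100 µM meclofenamic acid. In both solutions, I will bootstrap trials against the 320 ms baseline, with Bonferroni correction across bins edged at 0, 10, 20, 40, 80, 160, 320 and 640 ms.

Gap-junction blockade usually erases the trough while the elevation survives. That makes the trough both my check on the drug and my stronger case for feedback. I will also test it separately with 100 µM picrotoxin and 1 µM strychnine, since losing it both ways would implicate coupled inhibitory amacrine cells.

If the elevation persists, I can suggest intrinsic excitability, cautiously. The argument is indirect, and imperfect blockade, chemical excitation or efferents could contribute.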